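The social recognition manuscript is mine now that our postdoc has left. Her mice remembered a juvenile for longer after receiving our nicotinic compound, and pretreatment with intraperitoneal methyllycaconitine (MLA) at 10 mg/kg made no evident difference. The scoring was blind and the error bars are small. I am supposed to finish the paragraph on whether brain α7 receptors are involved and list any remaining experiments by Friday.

Small error bars cannot tell me whether the receptors were blocked. So little MLA reaches the brain that this dose may leave roughly five sixths of α7 free, which is plenty for an agonist. For now I will write, "The effect persisted after MLA, but brain blockade was unverified, so α7 involvement remains possible."

The repeat needs a blocker picked for its measured occupancy. NS-6740 at 10 mg/kg subcutaneously should fill nearly all the sites. Still, occupancy data are sparse and experience with MLA is mixed, so I will check both drugs in about four separate mice per dose, matching our routes and timing. Specific α7 radioligand binding in forebrain gives percent occupancy as 100 × (1 − treated/vehicle).

After checking inhibition of our compound's currents and its other targets in vitro, I will give a nearly saturating blocker dose ten minutes before a low effective compound dose. The blocker must also stop a reference α7 agonist without itself changing recognition or investigation. A lost benefit would then implicate α7, and a retained one would weigh against it.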